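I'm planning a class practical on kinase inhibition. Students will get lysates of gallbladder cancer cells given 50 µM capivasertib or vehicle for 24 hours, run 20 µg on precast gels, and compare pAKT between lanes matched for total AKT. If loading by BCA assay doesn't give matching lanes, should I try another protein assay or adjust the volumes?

First ask whether treatment can alter the thing you're matching. Correcting to a responsive control builds its response into the answer. In yeast repair assays, a control plasmid can itself fare badly in a mutant, making repair look better than it is.

Your equivalent is total AKT, which a day at this dose can lower. Topping up those lanes would overload them, exaggerating pAKT and obscuring downstream inhibition.

Try a total protein stain next, and if it's even, keep your volumes. Approve lysates on reduced pS6, confirmed with pPRAS40, with or without AKT loss. Before writing the handout, use about three pilots to check viability, set limits and learn whether pAKT shows its usual rise.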